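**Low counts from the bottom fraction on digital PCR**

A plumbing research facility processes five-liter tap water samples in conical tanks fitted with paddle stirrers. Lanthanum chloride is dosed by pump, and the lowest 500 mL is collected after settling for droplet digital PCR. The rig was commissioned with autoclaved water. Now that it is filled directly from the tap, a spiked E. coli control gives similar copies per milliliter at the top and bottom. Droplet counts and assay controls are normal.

**Diagnosis:** Equal concentrations mean that nothing has been enriched. Lanthanum alone can lose its effect when fresh tap water replaces autoclaved water, whatever instrument counts the DNA afterward. Too little alkalinity is the leading explanation, but it has not been proved. Dosing acid or base to a pH between 7 and 9 will not solve the problem, whereas adding bicarbonate can greatly improve capture.

**Corrective steps:**

1. Fill the tanks with the actual, non-autoclaved supply and spike with your target at about 10⁶-10⁷ CFU per liter.
2. Dissolve 8.4 g of sodium bicarbonate in five liters, giving 20 mM. Do this before the lanthanum pump starts. For the initial check, also run replicates with 4.2 g (10 mM) and with none.
3. Deliver 10 mL of 100 mM lanthanum chloride, giving 0.2 mM.
4. Run the paddles for 20 minutes, then leave the tanks still for 60 minutes.
5. Siphon off the upper 4.5 liters without disturbing the sediment, and keep an aliquot.
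6. Homogenize the remaining 500 mL, then extract and assay both fractions.
7. Using each fraction's target concentration C and volume V, calculate efficiency (%) = 100 × C_floc × V_floc / (C_floc × V_floc + C_supernatant × V_supernatant).

**Reading the check:** A value around 10% only matches the volume retained, even if flocs are visible. More than 60% is a reasonable target. If either fraction is negative, the efficiency is undetermined, and you should repeat with a larger spike.

**Before returning to service:** The recipe rests on limited experience with one-liter samples, so the five-liter tanks need this verification. Repeat it for each organism, because capture differs widely among species. To report original cell numbers, also measure overall recovery against a directly extracted spike. If large volumes still give poor capture, change to ultrafiltration.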